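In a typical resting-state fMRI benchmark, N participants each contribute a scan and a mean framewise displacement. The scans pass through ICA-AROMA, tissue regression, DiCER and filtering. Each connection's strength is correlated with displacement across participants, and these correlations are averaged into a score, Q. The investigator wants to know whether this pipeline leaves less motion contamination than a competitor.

Write participant i's connectivity in run k as c(i,k) = m(i) + e(i,k), where m is the average over possible ICA starts and e is that run's departure. DiCER fits its regressors to the ICA's residuals, so it can enlarge e and shift many connections together.

Shared shifts survive averaging over connections. Their chance correlation with motion shrinks only roughly as 1/√N. Hence Q(k) = μ + d(k), where μ is the run-averaged score and d can span around 0.1 with a hundred or so participants.

Fixing the seed freezes d, and bootstrapping participants never redraws the ICA. Estimating μ therefore requires new runs. Repeat everything from the ICA onward with K ≈ 10 different seeds, holding inputs and settings constant. Score each run separately, since correlating averaged matrices measures something else.

The estimate is ΣQ(k)/K, with algorithmic standard error s/√K, where s is the standard deviation across runs. Increase K until this is small beside the gap between pipelines. Report the minimum and maximum too, and treat the median absolute correlation likewise, because signs cancel. A competitor inside the range has a run-dependent ranking.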